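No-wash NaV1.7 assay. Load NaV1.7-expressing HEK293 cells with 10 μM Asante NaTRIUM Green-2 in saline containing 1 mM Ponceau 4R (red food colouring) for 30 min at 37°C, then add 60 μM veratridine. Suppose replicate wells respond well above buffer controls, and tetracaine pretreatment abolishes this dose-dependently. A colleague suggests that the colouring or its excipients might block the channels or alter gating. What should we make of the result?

Asante NaTRIUM Green-2 enters cells as an ester, is trapped after cleavage, and becomes brighter when it binds sodium. Veratridine holds NaV1.7 channels open, so sodium accumulates and fluorescence rises. Ponceau 4R absorbs light in the range that excites the indicator and overlaps part of its emission, suppressing background from the solution and removing the need to wash. It carries three sulfonate groups and stays essentially outside intact cells.

For the colleague's suggestion to overturn the result, the colouring would have to either prevent the channels from responding or create a signal that looked like channel activity. Strong block is excluded by the observation itself, since the wells respond well above buffer controls. A spurious signal does not fit either. The colouring is present at the same concentration in every well, including those controls, yet the rise requires veratridine and disappears progressively with tetracaine, a sodium channel blocker.

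There is also little chemical reason to expect interference. Typical pore blockers are cations or lipophilic molecules that reach the inner cavity through the membrane, and a highly water-soluble trianion is neither. At 1 mM, the dye amounts to roughly 0.6 g/l and contributes about 3 mM sodium, which is minor beside the roughly 140 mM in normal saline. Usual excipients, such as salt or glycerol, are diluted with it and are likewise shared by all wells. A subtle shift in gating is not strictly excluded, but it could not account for the differences between treatments in this assay.

The result should be read as veratridine-evoked sodium influx through the expressed NaV1.7 channels, inhibited by tetracaine. The no-wash format is working. Keep the colouring constant, normalise each well to its baseline, and use the veratridine-only and fully blocked wells to define the range for measuring inhibition by test compounds.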